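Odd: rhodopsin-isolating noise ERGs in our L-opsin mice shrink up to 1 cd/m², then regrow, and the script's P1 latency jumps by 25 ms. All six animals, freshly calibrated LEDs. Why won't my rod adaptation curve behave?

My best bet is that the response regrows upside down. In these mice, the slow rod response fades as the background rises and can give way to an inverted cone-like waveform. Your script then takes the inverted P1 for N1 and calls another bump P1, producing the jump. This inversion varies between labs, so confirm it in your traces.

Start by overlaying each animal's impulse responses across levels, computed against rhodopsin excitation, since a single LED may run in counterphase. Look for trough-then-peak becoming a faster peak-then-trough. Compare the bright traces with negated L-opsin responses at the same levels, using signed correlation because r² hides inversion. If polarity holds and RMS amplitude shows no dip, fix the search window. If the dip is real but polarity holds, slow and fast signals may be cancelling, so look for a Fourier phase shift approaching 180 degrees across it.

The inversion's cause is unsettled. Rods may drive cones through sign-inverting horizontal cells (gap junctions would preserve the sign), or it could be cone intrusion. Fresh calibration doesn't exclude that, because silent substitution also depends on the assumed pigment spectra and lens transmission.

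To test for intrusion, scale the cone response to a plausible leak, say 3 to 5% contrast. If the regrowth is much larger, approaching the full cone response, leakage is unlikely to explain it. To confirm in a couple of mice, step the nominal L-cone contrast a few percent either side of zero. A small leak should null and then invert, whereas a rod-driven signal should persist. If it nulls within that range, adopt that setting.

Fit your rod amplitude and latency curves only to levels with the normal rod shape. Show inverted traces separately, without flipping them or entering zeros. For the next series, add levels at 0.5, 0.7, 1.4 and 2 cd/m² with fixed adaptation times to locate the transition.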